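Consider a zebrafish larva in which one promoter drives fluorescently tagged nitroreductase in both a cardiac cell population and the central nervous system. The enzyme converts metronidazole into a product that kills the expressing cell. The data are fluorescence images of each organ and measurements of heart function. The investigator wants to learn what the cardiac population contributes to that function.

Signal falls when cells die, and death requires both the enzyme and sufficient local drug exposure. If two organs share the enzyme, exposure is the remaining means of separating them. A bath sustains exposure in both.

Now place a bolus of concentration C and volume v in the caudal vein. After mixing through body volume V, its concentration is Cv/V, roughly C/100. However, the vein leads to the heart, so cardiac cells can briefly encounter much more. Nervous tissue receives more dispersed drug and may remain below the killing threshold despite being permeable. Neither dilution nor permeability therefore excludes selective ablation. This first-pass account is plausible but unmeasured.

The procedure follows. Inject drug or vehicle into that vein between days 3 and 5, then image on day 6. Background-subtracted fluorescence approximates surviving cell abundance, so loss = 1 − treated mean / vehicle mean. Select the lowest dose giving clear cardiac loss, and check that the retinal confidence interval excludes unacceptable depletion. Support comes from one driver in young larvae, so validate each new line.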